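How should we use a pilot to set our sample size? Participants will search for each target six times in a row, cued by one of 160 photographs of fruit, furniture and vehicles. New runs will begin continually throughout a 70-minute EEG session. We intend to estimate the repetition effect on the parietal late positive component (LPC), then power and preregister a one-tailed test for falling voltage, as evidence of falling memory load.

Best answer: Many people would worry about fatigue, but your runs restart throughout the session, so early and late repetitions are about equally affected.

The larger commitment is that you are fixing a site and a sign before knowing what wave your stimuli evoke. "The component gets smaller" translates into "voltage falls" only for a positive component. For a negative one the prediction flips, and no sample size rescues a one-tailed test pointed the wrong way.

Your prediction suits simple shapes. With object photographs, the LPC window can hold a frontocentral negative slow wave that lessens over repetitions, raising the voltage. Parietal sites could show so little of it that you calculate an enormous sample. Or you could detect the rise and decide that load increases. The evidence is narrow and the explanation unknown, so let your pilot establish the waveform first.

Reference it to averaged mastoids, with a 200 ms pre-cue baseline. Ignoring repetition, look at Fz, Cz and Pz one by one, and at the scalp distribution over 475–700 ms. Keep the name LPC if there is a centroparietal positivity. If there is a sustained frontocentral negativity, register signed mean voltage at Cz as your outcome, and predict that later presentations minus the first will be positive, meaning a reduced slow wave. Register the N2 (200–250 ms) and N400 (350–450 ms) as separate outcomes, so that they don't get folded into one broad window. Then base your sample size on a conservative estimate of the 475–700 ms contrast at Cz.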